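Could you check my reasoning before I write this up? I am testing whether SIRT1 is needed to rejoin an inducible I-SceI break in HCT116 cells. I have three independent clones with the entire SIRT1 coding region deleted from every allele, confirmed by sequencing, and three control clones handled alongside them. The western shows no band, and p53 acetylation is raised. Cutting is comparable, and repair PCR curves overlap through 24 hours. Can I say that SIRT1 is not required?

Yes, within the precision of your assay. Normal repair can mislead after a knockdown, because the remaining protein may gather at a single break even when the blot looks nearly empty. That situation calls for following occupancy and a local substrate mark at the site. Your clones have no SIRT1 coding sequence, so there is no remaining pool to recruit, and you can proceed with the ordinary comparison.

1. Normalize the PCR signal across the site to an uncut reference locus, and express it relative to uninduced cells to get the intact fraction.

2. At each time, calculate the fraction repaired as (intact fraction now − intact fraction at the end of induction) / (1 − intact fraction at the end of induction).

3. Treat clones as the biological replicates, and report the difference between genotypes with its confidence interval.

If that interval excludes a defect large enough to matter, write that SIRT1 is not required for rejoining this break in these cells. Keep the statement to rejoining, since that is what your PCR measures.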